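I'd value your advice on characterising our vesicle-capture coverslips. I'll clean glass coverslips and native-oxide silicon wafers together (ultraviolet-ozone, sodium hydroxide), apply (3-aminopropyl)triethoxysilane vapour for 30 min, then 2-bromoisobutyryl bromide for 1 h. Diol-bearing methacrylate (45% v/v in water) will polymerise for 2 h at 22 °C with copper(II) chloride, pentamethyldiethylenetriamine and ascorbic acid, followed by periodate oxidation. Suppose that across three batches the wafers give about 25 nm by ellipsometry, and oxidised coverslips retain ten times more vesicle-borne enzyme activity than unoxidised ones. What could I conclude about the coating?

Your thickness measurement borrows a method suited to silicon, so the question is whether glass shares the properties that matter. Ellipsometry benefits from silicon's strong optical contrast, which glass lacks, hence the companion wafers. Brush growth, however, needs only a smooth, silanol-bearing surface to anchor the initiator. Native oxide and cleaned coverslip glass both provide that, and the underlying silicon takes no part in the polymerisation.

Glass could carry a somewhat different initiator density, shifting the thickness modestly. To overturn your interpretation, it would need to grow little or no brush. That is unlikely with identical processing, and the strong response to periodate independently supports a diol-bearing coating on the coverslips.

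Tenfold activity also needn't mean exactly tenfold more vesicles, since substrate access can affect the rate, but with the same vesicles and assay that is unlikely to explain such a large difference.

You can reasonably conclude that you have a reproducible brush, about 25 nm thick when dry on silicon and probably similar on glass, whose oxidation strongly increases retention of enzyme-loaded vesicles, as expected from aldehyde formation. Report the thickness as measured on companion wafers, and expect the layer to swell in water.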